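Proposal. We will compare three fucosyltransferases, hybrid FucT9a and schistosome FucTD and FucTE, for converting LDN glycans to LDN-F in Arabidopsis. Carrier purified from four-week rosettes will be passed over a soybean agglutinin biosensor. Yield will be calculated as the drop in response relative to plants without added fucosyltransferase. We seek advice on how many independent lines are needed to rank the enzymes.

Review. Yield is here obtained by subtraction. Every process that lowers the response is then credited to the desired one, and replication merely tightens the error bars around an inflated value. Similarly, bulk dye measurements overstate the labelling of virus-like particles when accompanying vesicles hold most of the dye.

Your sensor detects exposed GalNAc, and falls quiet whether that sugar is masked or absent. A poor enzyme could therefore tie with a good one. In Nicotiana benthamiana all three suppress binding, yet FucTD and FucTE give mostly LDN-F, while FucT9a gives less, along with substantial fucosylated terminal GlcNAc. Arabidopsis may behave likewise.

Before fixing numbers, pilot each enzyme with a direct measurement. Release glycans with PNGase A, remove unfucosylated branches with β-N-acetylglucosaminidase plus β-N-acetylhexosaminidase, and confirm that the control digests completely. In the mass spectra, distinguish LDN-F from the product 203 Da lighter. Base replication on how LDN-F's share of total intensity varies between lines.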